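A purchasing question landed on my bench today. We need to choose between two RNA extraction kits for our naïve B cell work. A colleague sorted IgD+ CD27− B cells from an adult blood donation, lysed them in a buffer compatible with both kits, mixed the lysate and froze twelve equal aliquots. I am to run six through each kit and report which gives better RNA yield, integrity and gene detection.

Could stray memory cells distort this? They matter when separately sorted groups contain different proportions, which calls for counting receptor mutations. Experience differs across labs, so I'd check our own fractions before any patient comparison. Here, though, every tube holds the same lysate. Whatever entered the gate is equally represented in both arms and cannot create a kit difference. I need neither receptor sequencing nor tighter gates. I'll randomise extraction order, elute in equal volumes, measure yield and integrity, and compare gene detection at matched sequencing depth.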